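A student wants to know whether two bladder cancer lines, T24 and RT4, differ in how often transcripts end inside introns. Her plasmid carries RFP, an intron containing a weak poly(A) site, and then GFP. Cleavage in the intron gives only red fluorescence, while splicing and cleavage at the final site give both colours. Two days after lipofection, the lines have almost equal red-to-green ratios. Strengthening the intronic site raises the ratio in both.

**1. Can she conclude that the lines use intronic sites equally?**

No. A transiently transfected reporter can make lines look alike when their own genes behave differently. The response to a stronger site shows only that she can rank sites within a line.

**2. What should she change?**

Above all, she should put the reporter into the genome. She can co-transfect a doxycycline-inducible piggyBac version with transposase, supplying rtTA and a resistance marker, and select three independent pools per line for about two weeks, until free plasmid is gone. A control lacking the intronic site gets the same treatment. After about 48 hours of induction, she takes the median log2(RFP/GFP) of red cells and subtracts that line's control value. Higher scores mean more intronic cleavage.

**3. How will she know whether to believe the new scores?**

She should check that their direction matches endogenous intronic site usage, measured by 3′-end sequencing or RT-qPCR across several genes. This matters because the benefit of integration has had little testing, and its cause is unknown.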